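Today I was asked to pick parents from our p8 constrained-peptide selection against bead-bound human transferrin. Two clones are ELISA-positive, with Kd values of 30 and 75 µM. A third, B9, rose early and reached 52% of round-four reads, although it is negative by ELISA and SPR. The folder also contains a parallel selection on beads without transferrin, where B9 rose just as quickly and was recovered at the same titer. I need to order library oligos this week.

A hasty ranking by read count would put B9 first and spend our libraries on a clone with no sign of recognizing transferrin.

I do take dominant, assay-negative clones seriously when every hit is this weak. Avidity on p8 can enrich real binding below what ELISA and SPR detect, and such a clone may mature better than the strongest measured hit. That would justify keeping it for competition, mutational mapping and new loop libraries on p8.

But that explanation requires the target to drive the enrichment. B9 rose just as fast, and came back in the same numbers, when there was no transferrin on the beads. It probably propagates well or sticks to something else in the system, and I don't need to know which to make this decision.

So the ordinary reading holds, and I'll drop B9. I'll order oligos for the 30 µM binder and keep the 75 µM one as a backup. Both are weak, so I'll begin on p8 and later confirm improved descendants as folded peptides by SPR.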